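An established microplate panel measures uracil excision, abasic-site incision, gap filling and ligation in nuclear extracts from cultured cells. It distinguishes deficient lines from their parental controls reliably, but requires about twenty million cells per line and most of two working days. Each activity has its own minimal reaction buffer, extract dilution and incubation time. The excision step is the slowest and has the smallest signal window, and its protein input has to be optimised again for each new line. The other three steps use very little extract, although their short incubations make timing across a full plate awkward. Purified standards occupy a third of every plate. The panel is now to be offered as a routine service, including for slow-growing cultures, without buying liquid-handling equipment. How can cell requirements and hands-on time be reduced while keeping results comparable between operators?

I'd redesign around excision, since that sets both cell demand and run length. First try 1 µg/ml herring sperm DNA in its buffer, for samples and standards alike. Without competitor, extract proteins can cover immobilised substrate, so activity looks weak and can fall above roughly 0.5 µg per well. That may explain the small window and repeated optimisation, while the other steps use too little extract to suffer. Check by titrating competitor at your highest load and confirming that activity is proportional to protein in several lines.

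Then replace optimisation for each line with three fixed threefold dilutions in duplicate, reporting those within the calibrated range. Halve the coating and reaction volumes in half-area plates. If excision stays slow, use U:G rather than U:A substrate and test a sealed overnight incubation with EDTA, checking linearity and lesion-free controls.

Scale down extraction too. Start with two to five million cells in a single-tube nuclear preparation, using about 10 µl extraction buffer per million to keep protein concentrated. Accept frozen pellets so that extractions can be batched.

Keep the separate buffers, but freeze them as single-use mixes and prepare plates in batches. Dilute extract further for the three fast steps until incubations last 20 to 30 minutes, then start and stop them in the same order with a multichannel pipette. A 30-second slip then costs only about 2%.

Cut standards to five levels in duplicate, plus blanks and high and low QC extracts, totalling 16 wells. Express results relative to one large, aliquoted reference batch, which can double as the high QC.

Before launch, have two operators process split parental and deficient pellets on three days against the existing method, aiming for CVs below 15%. If small nuclear preparations prove erratic, whole-cell extracts are easier to reproduce, though they need new reference ranges, as will excision with competitor.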